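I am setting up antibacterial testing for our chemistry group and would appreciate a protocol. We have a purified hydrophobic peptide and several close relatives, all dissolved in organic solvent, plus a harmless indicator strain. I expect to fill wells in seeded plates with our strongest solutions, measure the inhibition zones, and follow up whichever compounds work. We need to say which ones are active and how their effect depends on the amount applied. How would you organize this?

The most important change is to include low doses from the outset. You might expect excess peptide simply to saturate the agar and give a constant zone. However, the zone can reach its maximum at a low loading and be entirely missing at a tenfold higher one. Your strongest solutions could hide a good compound.

1. Prepare a pilot with 0.05, 0.5, 5, 50 and 100 µg per well. Use one volume throughout, such as 50 µL, and include a solvent control. Record concentration as mass divided by volume.
2. Refine the series in roughly twofold increments above and below the dose with the biggest zone. Pay particular attention to the interval between the highest dose that works and the next that fails.
3. Lay out those plates to fit the widest pilot zone with room to spare, even if it came from an intermediate dose.
4. Rerun any negative high dose on the same plate as an effective dose diluted from that stock. If only the weaker solution inhibits, neither degradation nor an unresponsive lawn explains the negative.
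5. Start the relatives near the parent's optimum, but complete the whole series before rejecting one.
6. Show all points, including zeros, and state the lowest active, best and highest active doses. Never force a rising or saturating fit through a downturn. If zones grow steadily, fit squared width against log dose within the measured range.

If you see a downturn, inspect the wells for precipitate and run broth dilutions, reading every concentration. Continued inhibition in concentrated broth would point toward poor delivery through agar, although these checks are not validated.

The evidence for this behavior is narrow. Its cause, its frequency and its relevance to liquid culture are unknown, so establish the range again whenever you change the compound, organism or conditions.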